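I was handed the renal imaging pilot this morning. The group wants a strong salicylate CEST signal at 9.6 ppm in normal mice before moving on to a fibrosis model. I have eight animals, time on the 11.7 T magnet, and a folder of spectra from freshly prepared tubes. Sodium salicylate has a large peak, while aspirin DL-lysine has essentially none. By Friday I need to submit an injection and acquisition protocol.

The standard move would be to keep salicylate and cross off aspirin, but that assumes the two distribute alike in an animal. Those tubes had neither circulation nor esterases. A mouse deacetylates aspirin within minutes, which is little delay when renal contrast takes 30–40 minutes to peak with either agent. In fact, I should expect the lysine salt of aspirin to enhance the kidneys sooner and about three times as strongly, apparently through better delivery. Its flat spectrum is no reason to reject it.

So my main decision is to put both compounds into mice at equal molar doses. Support for that ratio is limited, and I want my own estimate.

1. I will prepare each at 300 mM in sterile water, dissolving the aspirin DL-lysine (about 98 mg/mL) at the last moment. A 100 µL dose means approximately 240 mg/kg of aspirin, so I need to establish tolerability with our veterinarian.
2. Each session will start with B0 mapping, M0 images without saturation, and ±9.6 ppm baselines. My settings will be 6 µT, 3 seconds of saturation and a 10-second repetition time.
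3. After the 100 µL intravenous bolus, I will interleave both offsets for 60–70 minutes. A quick early look would make both agents seem useless.
4. From the saturated signal Mz, I will get ST = 1 − Mz(+9.6 ppm)/M0 and report its increase over the baseline mean.
5. I will damp motion with a moving average of about 20 images, using fewer if the pilot upslope gets flattened. Muscle should barely change.

I must not present weaker albumin binding as the proven reason. Pursuing mechanism would call for a lysine-only group and T1 correction, plus tissue mass spectrometry for the slightly overlapping metabolite 2,5-dihydroxybenzoate. I will also repeat the comparison in the fibrosis model, since diseased kidneys may rank the agents differently.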